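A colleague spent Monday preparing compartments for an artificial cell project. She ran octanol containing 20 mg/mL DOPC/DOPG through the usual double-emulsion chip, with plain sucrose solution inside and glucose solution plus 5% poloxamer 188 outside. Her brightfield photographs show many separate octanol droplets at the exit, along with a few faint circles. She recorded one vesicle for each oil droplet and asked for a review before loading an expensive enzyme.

Treating shed oil as evidence of a finished vesicle is common, but a ruptured droplet leaves the same evidence. The distinction matters because her recipe has 5% poloxamer and no glycerol, a combination that can destroy vesicles during dewetting. Her batch could still be fine, since laboratories report everything from consistent survival to nearly none, with no established explanation.

Before using the enzyme, she should do a brief run with calcein inside and a contrasting membrane dye. Numerous filled outlines would justify keeping her conditions. Sparse outlines amid oil and diffuse fluorescence would indicate rupture. Her first response should then be to cut the outer poloxamer to 0.1% w/v, with 0.02% in the core, and look again.

If the vesicles now survive but keep their oil pockets, she can slow the salt-free stream to roughly 1 mm/s in a channel slightly shallower than the droplets, add lipid or enrich it in DOPG, or centrifuge for a minute at 2,000 × g. Support for these adjustments is limited to one setup, so her own count of dye-retaining vesicles should decide.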